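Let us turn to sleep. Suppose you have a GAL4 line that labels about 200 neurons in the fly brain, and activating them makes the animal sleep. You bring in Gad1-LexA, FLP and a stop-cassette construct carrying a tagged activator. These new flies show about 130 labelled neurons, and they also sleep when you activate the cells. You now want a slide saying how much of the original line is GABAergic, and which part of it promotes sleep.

Most of us would write "65% GABAergic, 70 cells remaining", and both statements assume something we never measured, namely that the 130 are among the 200. You counted different flies with different reporters. The genetic diagram promises a subset, yet a real intersection can label many cells outside the pattern you counted. Each one pushes your percentage up and your remainder down.

How badly? The supposed parts can total nearly double the whole. That rests on little evidence, and although reporter insertion site and leak are candidates, the cause is unknown. You have to check your own line.

Begin by counting the parent alongside its cholinergic, GABAergic and glutamatergic intersections under matched conditions. Add up the three. If they exceed the parent by more than counting error, you have overlap, outside cells or both. If they match, stay cautious, since losses can conceal gains.

Now stain the intersections for GABA. The GABAergic one tells you purity, and the others tell you overlap. If classes that share no cells still outnumber the parent, suspect outsiders. Please don't multiply by purity and call it corrected. Knowing a cell's transmitter does not tell you whether it belongs to the parent. Compare cell positions, projections and brightness as well, and omit FLP to look for leak. With a split-GAL4, also try omitting one hemidriver.

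Here is the step that matters most. Stain the parent genotype for GABA and, in each animal, divide the double-positive cells by all reporter-positive cells. That is your fraction. For acetylcholine and glutamate, consider in situ hybridisation, because ChAT and VGlut antibodies show cell bodies poorly.

Until you have that, your slide shows two separate counts, each with genotype, spread and sample size. It says that activating the Gad1-LexA intersection promotes sleep, and that cells outside the original pattern may contribute.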